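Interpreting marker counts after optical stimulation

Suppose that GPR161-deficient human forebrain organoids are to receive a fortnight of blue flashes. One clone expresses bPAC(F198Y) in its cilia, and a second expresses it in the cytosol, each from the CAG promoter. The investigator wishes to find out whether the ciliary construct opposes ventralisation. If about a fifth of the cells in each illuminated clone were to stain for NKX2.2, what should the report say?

A quick verdict of "no rescue" would mistake two treated samples for two unaffected ones. Long-term activation of cytosolic bPAC depletes ventral progenitors in this mutant, as does activation of ciliary bPAC, so matching counts can conceal a response in both clones.

Obtain the NKX2.2-positive fraction from unlit cultures of each clone and measure the fall with illumination. Include the identically flashed parent without bPAC as the negative control. Where a clone's fraction falls with light, report a dorsalising effect, whichever compartment holds the enzyme.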